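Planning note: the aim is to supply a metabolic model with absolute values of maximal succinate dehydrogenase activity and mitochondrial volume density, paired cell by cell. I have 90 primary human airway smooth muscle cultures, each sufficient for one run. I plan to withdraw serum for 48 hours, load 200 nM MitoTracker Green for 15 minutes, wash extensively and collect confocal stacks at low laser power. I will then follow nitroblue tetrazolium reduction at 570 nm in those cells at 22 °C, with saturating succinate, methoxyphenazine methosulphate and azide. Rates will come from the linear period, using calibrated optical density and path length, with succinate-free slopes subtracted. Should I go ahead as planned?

I need absolute values, so a bias shared by every cell matters as much as one that varies between cells. Optical interference looks minor: MitoTracker Green absorbs near 490 nm, any constant absorbance drops out of a slope, and formazan forms only after the stacks are collected. Saturating succinate, the electron carrier and azide should give a maximal rate, while the succinate-free slope accounts for background reduction. Serum withdrawal simply defines the cells as quiescent.

However, every cell I assay has been dyed and illuminated, unlike the cells the model represents. Low laser power limits photodamage, but the dye itself concentrates in mitochondria well above the applied 200 nM, and its chloromethyl groups react with protein thiols. Washing cannot remove covalently bound dye, and succinate dehydrogenase is sensitive to thiol modification. I do not know whether this loading inhibits it appreciably. If it does, the trace could still be perfectly linear, and subtracting a blank would not restore the missing activity. Nothing in the 90 runs would reveal the loss.

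Temperature also separates my measurement from its intended use, assuming the model describes cells at 37 °C. A rough doubling per ten degrees would put rates at 22 °C nearly threefold too low. That coefficient is only a guess for this assay, so I cannot use it to correct absolute values.

Each culture gives one run, but spending about a dozen on these questions would leave most for paired measurements. Running all 90 as written risks systematically understating enzyme capacity, very probably through temperature and possibly through labelling. I will move the assay to 37 °C, taking rates from the linear period there, and first compare dyed, imaged cultures with sham-loaded, unimaged ones, matched by donor where possible. If they agree within the model's tolerance, I will run the rest; otherwise, the labelling must change before I commit them.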